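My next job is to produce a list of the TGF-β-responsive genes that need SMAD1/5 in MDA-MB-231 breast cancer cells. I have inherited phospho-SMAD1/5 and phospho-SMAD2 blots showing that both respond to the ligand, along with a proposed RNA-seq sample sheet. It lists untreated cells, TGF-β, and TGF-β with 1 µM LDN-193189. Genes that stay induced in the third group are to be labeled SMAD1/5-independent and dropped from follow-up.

That label only holds if SMAD1/5 is really off, and I doubt it would be. This much LDN-193189 blocks a BMP response but only weakens the phosphorylation caused by TGF-β. Genes that need just a little signal could stay induced, and I would wrongly discard them. One untested explanation is that drug-bound ACVR1 continues to bring SMAD1/5 to TGFBR1.

The essential change is a group receiving 1 µM LDN-193189 together with 0.125–0.25 µM SB-431542. Such mild TGFBR1 inhibition should clear the remainder and largely spare SMAD2. The customary 10 µM would erase both arms and the distinction I need. I will work in this order.

1. I will run a time course around one hour to find the phospho-SMAD1/5 maximum, since a late harvest could resemble successful inhibition.
2. At that time, I will collect untreated cells and cells given TGF-β with vehicle, each compound separately, the pair across the low dose range, or 10 µM SB-431542. I will also verify that LDN-193189 blocks BMP4.
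3. I will blot both phosphoproteins, normalize for loading, and compute the response left as (inhibited − untreated) / (TGF-β alone − untreated). The evidence for the residual signal is qualitative, so I need my own number.
4. I will select the smallest SB-431542 addition that puts phospho-SMAD1/5 at baseline with phospho-SMAD2 nearly unchanged.
5. Before ordering libraries, I will check by qPCR that ID1 and ID3 induction falls steeply while JUNB induction holds. Losing JUNB means I must lower the dose.
6. I will sequence the validated combination alongside untreated, TGF-β-only and single-drug groups.

Genes that lose induction under the combination will be my candidates. I will confirm the important ones by deleting both SMAD1 and SMAD5, because a partial knockdown could leave enough protein to hide their dependence.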